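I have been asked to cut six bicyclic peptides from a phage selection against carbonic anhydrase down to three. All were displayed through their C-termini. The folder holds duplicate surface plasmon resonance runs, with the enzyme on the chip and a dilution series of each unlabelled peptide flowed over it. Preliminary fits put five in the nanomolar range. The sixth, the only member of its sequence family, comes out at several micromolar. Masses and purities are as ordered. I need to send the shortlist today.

A lone family member that survived selection and now looks weak makes me pause. Such a number can mislead when it comes from a peptide carrying a dye at just one position. A dye and linker may obstruct binding or alter the conformation, even at the end that was joined to phage. In that case I would want the other end labelled, or an unlabelled measurement, before going further.

But the peptides that flowed over this chip were unlabelled. There is no dye to blame, and these runs already measure the molecules I am choosing among. Ordering fluorescent versions would add nothing to the ranking, so I will do the ordinary analysis.

1. I will subtract the reference channel and buffer injections, then look for drift or nonspecific sticking.

2. Where injections reach a plateau, I will fit Req = Rmax × C/(Kd + C). Here Req is the equilibrium response, C is peptide concentration and Rmax is the response at saturation. The concentrations should extend to both sides of Kd.

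3. Where association and dissociation are well resolved, I will fit a 1:1 kinetic model across the series and calculate Kd = koff/kon.

4. I will check that the duplicates agree, that the residuals show no pattern and that Rmax is plausible for the amount of enzyme on the surface.

5. I will sort by Kd and take the tightest three, treating differences within replicate scatter as ties.

If the sixth peptide is still micromolar in the final fit, I will drop it. Its survival on phage needs no special explanation, since several displayed copies can hold on together even when each binds poorly. Being the only one of its family does not outweigh a sound measurement of the free peptide. The shortlist can go out today with no new synthesis.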